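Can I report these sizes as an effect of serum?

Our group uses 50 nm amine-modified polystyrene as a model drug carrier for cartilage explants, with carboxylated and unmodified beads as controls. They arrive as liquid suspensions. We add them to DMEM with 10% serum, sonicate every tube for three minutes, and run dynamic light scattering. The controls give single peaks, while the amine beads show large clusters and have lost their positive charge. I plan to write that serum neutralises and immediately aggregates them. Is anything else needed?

You need an unsonicated control. In medium containing serum, sonication can create clusters of aminated beads while leaving your other two types well dispersed. With vortexing alone, aminated beads can lose their charge and still start out mostly single. Your present data cannot separate the effect of serum from that of handling.

1. Size each stock in water. A polydispersity index (PDI) below about 0.08 suggests there is little to break apart.
2. Make a fresh dilution of each type in your exposure medium and divide it in two. Only vortex the first portion, and sonicate the second as usual. Read both straight away, along with bead-free medium to show what serum contributes. This is the deciding step.
3. If larger peaks or broadening appear only after sonication, leave it out and revise your claim. If both portions look bad, examine the medium, the concentration and the stock.
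4. Adopt the mildest handling that reproducibly yields one main peak near the bead diameter and a PDI of roughly 0.2 or less, starting with vortexing for the amine beads. Aim for equivalent dispersions even if the procedures differ. Otherwise, clusters may change delivery to the tissue and pass for a surface effect.
5. Check by electron microscopy for mostly single beads, with occasional pairs or triplets. Scattering from small particles rises roughly as diameter to the sixth power, so it overstates rare clusters.
6. Measure again after the full incubation at culture temperature. Even vortexed amine beads can form small aggregates over a day, so mix them just before use and allow for drift at late time points.

The mechanism is unknown, and support is limited to one supplier, size, medium and sonication setting, so repeat the comparison whenever those change. Powders and stocks that have already clumped may still need sonication.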